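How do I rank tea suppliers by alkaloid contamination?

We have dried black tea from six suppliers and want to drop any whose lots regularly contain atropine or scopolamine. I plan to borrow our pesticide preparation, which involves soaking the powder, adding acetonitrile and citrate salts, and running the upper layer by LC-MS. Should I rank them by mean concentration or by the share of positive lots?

Best answer: Either ranking could mislead if soaking turns contaminated lots into nondetects. Added water can markedly lower these signals, probably because both alkaloids are protonated at citrate pH and stay in the aqueous layer you discard. Start with acetonitrile alone, shake for about 30 minutes, and then add the salts. The evidence is limited and comes from spiked tea, so prepare identically spiked blanks both ways with equal acetonitrile volumes. Compare raw peak areas, since internal standard correction hides losses. Soak only if that comparison supports it, and then rank your suppliers.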